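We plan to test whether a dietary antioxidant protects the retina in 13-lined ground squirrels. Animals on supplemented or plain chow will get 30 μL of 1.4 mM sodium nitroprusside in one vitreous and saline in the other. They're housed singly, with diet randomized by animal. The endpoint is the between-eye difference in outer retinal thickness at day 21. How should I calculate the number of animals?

Shared cages are the usual replication trap in feeding experiments, but yours are housed and assigned individually.

Before calculating anything, look at what the endpoint assumes: that one part of an animal is untouched by what you do to another. Where that fails, a difference measures only how unevenly the damage fell, and extra replicates just estimate the wrong quantity more precisely.

Here, thinning in the saline eye would shrink the apparent lesion. A diet that mainly spared that eye would widen the gap and look harmful, while one that saved equal thickness in both would look useless.

Nitroprusside at your concentration can damage the vehicle-injected eye in this species. That rests on little data, and neither the cause nor the average size is known, so you can't simply adjust your expected effect.

Change the endpoint first. Scan both eyes before injection, and express each eye's loss as 1 − day 21 thickness/baseline thickness, over several registered locations. Within each diet, randomize some animals to saline in both eyes, balancing age and season. The injury for that diet is mean loss in nitroprusside eyes minus mean loss in its saline-only animals, and protection is the difference between the two diets' injuries.

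Then power that four-group contrast, using pilot estimates of how much loss varies between animals and the smallest protection you care about. Count each squirrel once, and allow for some that develop no lesion. Finally, list fellow-eye loss as an outcome of its own, graded masked against the saline-only animals and reported with the number of eyes affected.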